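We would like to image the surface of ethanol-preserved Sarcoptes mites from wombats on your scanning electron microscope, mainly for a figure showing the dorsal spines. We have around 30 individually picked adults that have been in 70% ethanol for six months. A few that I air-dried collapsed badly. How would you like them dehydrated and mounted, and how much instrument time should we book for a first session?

Critical point drying should prevent most of that collapse, and six months in ethanol is fine. Start with ten mites.

- Brush off debris, then dehydrate through 80%, 90%, 95% and three changes of dry 100% ethanol, 15 minutes each. Use microporous capsules so you don't lose them.
- Critical point dry with slow venting. Without a dryer, use 1:1 ethanol and HMDS, then two changes of pure HMDS, 15 minutes each, and evaporate in a fume hood.
- Mount on carbon tabs with an eyelash, mostly dorsal side up, and sputter with 10 to 15 nm of gold/palladium.

Book three hours, starting at 5 kV and tilting about 30 degrees to show the spines. Check the dried mites under a stereomicroscope beforehand, and choose large females, whose spines are best developed.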